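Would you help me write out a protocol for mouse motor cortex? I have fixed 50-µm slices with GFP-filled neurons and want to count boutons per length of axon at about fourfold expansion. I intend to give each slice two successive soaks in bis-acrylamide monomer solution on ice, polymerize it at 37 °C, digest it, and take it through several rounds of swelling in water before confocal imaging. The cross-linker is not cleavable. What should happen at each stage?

Your standard sequence is right. Extra treatment comes into play when mouse brain is re-embedded, with a new gel polymerized inside an uncleaved one. There, a persulfate and TEMED quench between castings improves fidelity, going by bench experience rather than measured comparisons. Your two soaks both come before a single polymerization, and your rounds of swelling are only water changes. You never cast into an existing gel, so that step has no place here.

1. Stain for GFP with antibodies and wash in PBS. Take an overview image to use for scaling.
2. Anchor the proteins with 0.1 mg/mL Acryloyl-X in PBS overnight at room temperature, then wash.
3. Prepare monomer solution containing 8.6% sodium acrylate, 2.5% acrylamide, 0.15% bis-acrylamide and 2 M sodium chloride in PBS. Give the slice its first soak on ice.
4. For the second soak, use fresh monomer with 0.01% 4-hydroxy-TEMPO, 0.2% TEMED and 0.2% ammonium persulfate, adding the persulfate last. Keep it on ice for about 30 minutes so that the solution penetrates before setting.
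5. Lay the slice flat in a covered chamber filled with this solution, and polymerize for 2 hours at 37 °C in a humid box.
6. Trim the gel and digest it overnight at room temperature with 8 U/mL proteinase K in your usual digestion buffer.
7. Swell it in excess water, changing the water about every 20 minutes until it stops growing.
8. Mount it on polylysine-coated glass and collect confocal stacks. Calculate the expansion factor from landmarks shared with the overview.
9. Trace the axons, divide their lengths by that factor, and report boutons per micrometer of original tissue.

Go ahead with both soaks and the one casting, and image as soon as the gel reaches its full size.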